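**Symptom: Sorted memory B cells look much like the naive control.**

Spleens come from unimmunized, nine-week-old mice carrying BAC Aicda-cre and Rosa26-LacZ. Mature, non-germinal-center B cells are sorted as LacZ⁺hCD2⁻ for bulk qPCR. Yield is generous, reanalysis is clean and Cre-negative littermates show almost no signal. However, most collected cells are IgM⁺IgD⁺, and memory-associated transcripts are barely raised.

**Likely cause:** The tube holds mainly naive cells. A little Aicda expression during development can activate LacZ without visible hCD2. Removing CD93⁺ cells leaves their mature descendants behind, and littermates without Cre cannot show this.

**Diagnosis:** Not every laboratory finds this background, so test each driver, reporter and age. In each mouse, divide the percentage of T2 cells labeled by the percentage of mature non-germinal-center cells labeled. Given steady labeling and equal survival, a result approaching one means development could account for nearly all the signal.

**Remedy:**

1. Use LacZ⁺hCD2⁻ only as a parent gate within CD3⁻CD19⁺B220⁺CD138⁻CD93⁻CD43⁻CD38⁺GL7⁻ cells.
2. Collect its IgM⁻IgD⁻ subset, ideally with positive IgG or IgA staining.
3. For unswitched memory, remove marginal zone cells and take IgM⁺ cells with CD73, CD80 or PD-L2 into another tube. Record that marker-negative memory is sacrificed.
4. Restore the yield by pooling spleens, keeping the gates tight.

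**Verification:** Compare the proportion of mutated JH4 intron sequences with those of unlabeled naive and germinal center cells. An increase over naive cells demonstrates enrichment but does not establish purity.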